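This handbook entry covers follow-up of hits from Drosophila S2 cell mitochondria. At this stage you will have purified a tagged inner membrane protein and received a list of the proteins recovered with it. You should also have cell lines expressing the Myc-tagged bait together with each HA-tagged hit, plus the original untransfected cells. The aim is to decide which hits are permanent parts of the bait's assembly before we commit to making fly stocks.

Base the decision chiefly on native co-migration. Insisting that each hit pull the bait back down can eliminate real subunits.

1. Solubilize crude membranes mildly and find conditions giving a sharp bait band on native PAGE. If the complex disintegrates on these gels, this procedure does not apply.

2. Run each hit beside the bait and probe for both tags. Members of one stable complex should travel together.

3. Always load untransfected cells for each antibody. Anti-HA can give a high molecular weight band without any tag, which would make every hit appear to belong.

4. If a hit is absent from the bait band, titrate the detergent downward and blot for both. With dodecyl maltoside, cover the range from 1–2% to 0.08% or less. Even a sharp complex may have lost a subunit, and there is no agreed threshold for such loss. Consider moving the tag only if the band stays absent.

5. Immunoprecipitate in both directions with negative controls. Load about 1% of input, 3–10% of eluate to confirm capture, and the rest to detect the partner, whose signal is usually weaker. Reverse recovery adds support, while its failure is uninformative.

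6. Record reproducible co-migration plus specific co-precipitation in either direction as "subunit", and co-migration alone as "provisional". Record co-precipitation alone as "associated" only after step 4. Bystanders such as ribosomal proteins can accompany a bait.

7. For uncertain hits, knock down a known subunit and look for a lost native band or lower abundance. Run native and denaturing blots, because a protein can leave the complex without being degraded. Immunodepleting the bait is reasonable but less well supported.

8. Do not reject a hit because its staining looks different or its deletion leaves the complex's migration unchanged. Both can happen with true members.

Tightly bound clients may pass, and the false positive rate is unknown. Results elsewhere are mixed, so verify these steps with a known subunit.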